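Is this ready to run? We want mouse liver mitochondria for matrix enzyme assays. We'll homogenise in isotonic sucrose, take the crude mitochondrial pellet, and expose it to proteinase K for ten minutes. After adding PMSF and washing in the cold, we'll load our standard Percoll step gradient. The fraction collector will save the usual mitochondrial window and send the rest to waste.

Most reviewers would ask about continued digestion during the spin, but your PMSF and wash deal with that.

My concern is a fixed collection window applied to particles whose surfaces have been altered. Anything light that is tethered to a particle holds it higher in a gradient, and cutting the tether lets it settle deeper. Crude liver mitochondria come with endoplasmic reticulum attached through proteins. If that comes away, your collector could send the main band to waste, and you would underestimate total enzyme activity.

Acanthamoeba mitochondria do band denser after brief proteinase K treatment, going intact from 25%/35% to 35%/50% Percoll, probably because they shed buoyant membranes. Whether liver behaves likewise needs one pilot run.

Split a preparation and leave the enzyme out of one half. Make sure that both gradients have a dense bottom step, such as 2 mL of isotonic 50% Percoll, and save every fraction. Assay citrate synthase and a reticulum marker across both tubes, and check integrity by protease protection of an intermembrane-space protein. If the mitochondrial peaks coincide, keep your window. If the treated peak lies lower and is intact, reset the collector to catch it.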